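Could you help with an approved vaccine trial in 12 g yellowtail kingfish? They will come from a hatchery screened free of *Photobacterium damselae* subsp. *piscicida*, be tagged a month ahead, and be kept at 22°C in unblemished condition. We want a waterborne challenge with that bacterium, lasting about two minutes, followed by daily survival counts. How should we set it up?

Most people would worry about immunity from earlier exposure, but your screened stock makes that unlikely. I am more concerned that something applied outside must get through an unbroken covering. Whatever it fails to enter will look unresponsive, however sensitive the interior. People who stain nematode larvae know this well: some strains, for unknown reasons, need much longer cuticle digestion, and without it their cells can appear to lack a protein that the antibody never reached.

Your fish have skin and mucus where the worm has cuticle, and these probably exclude the bacterium. Unvaccinated controls would then mostly survive, leaving a good vaccine nothing to prevent. Brief baths give low, erratic mortality in intact kingfish even at 10⁷ CFU/mL, so adjusting the dose is unlikely to help.

A small wound makes mortality follow dose. Confirm that your approval covers it, then anesthetize each fish, make one 1–2 mm tail cut, and immerse promptly for two minutes. About three weeks ahead, pilot tenfold steps from 10⁴ to 10⁷ CFU/mL, with about 20 cut, unvaccinated fish per dose across two tanks and intact fish for comparison. Choose the dose giving 60–80% mortality. In the trial, cut both groups identically with the operator blinded. Uninjured fish rarely catch this infection from tankmates, so put equal numbers of each marked group in every tank. Because cut fish may be more vulnerable, keep wounded, sterile-bath controls both there and on separate water.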